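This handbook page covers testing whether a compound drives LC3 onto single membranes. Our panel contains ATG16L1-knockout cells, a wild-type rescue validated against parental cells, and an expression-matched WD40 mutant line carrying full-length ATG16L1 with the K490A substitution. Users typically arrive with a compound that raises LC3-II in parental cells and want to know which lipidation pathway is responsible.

1. Read the construct map, because deletions change the interpretation. Removing one WD40 repeat can eliminate canonical lipidation and FIP200 binding despite sparing the binding site. Removing all seven is less destructive, but can slow induction by hours and lower basal turnover, unnoticed at one stimulated endpoint. K490A keeps every repeat, so use the standard comparison.

2. Treat all three lines with vehicle, compound, monensin or Torin1. Monensin provides the single-membrane control, and Torin1 provides the canonical control.

3. Run the Torin1 wells with and without bafilomycin. Findings on WD40 mutants vary between laboratories, so check that canonical flux is preserved in your stock. Flux is loading-normalized LC3-II with bafilomycin minus that without it.

4. Subtract each line's normalized vehicle signal from its compound signal to isolate the induced LC3-II.

5. Interpret the difference directly. A response lost in K490A, with Torin1 flux preserved, supports single-membrane lipidation. A retained response points toward the canonical pathway, through either increased formation or reduced clearance. No deletion series is needed.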